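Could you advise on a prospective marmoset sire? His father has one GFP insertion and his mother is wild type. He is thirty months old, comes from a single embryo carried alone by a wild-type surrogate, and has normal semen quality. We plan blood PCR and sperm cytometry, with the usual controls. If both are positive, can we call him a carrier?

With marmosets, I always ask whether a signal could have come from somewhere else, since a lasting label can mark places its source never occupied. Nuclear dye delivered to one strip of live tissue, for instance, can stain every nucleus once sections are wetted, probably because leftover dye moves.

The equivalent danger is a transgenic littermate. Blood stem cells shared before birth make a non-carrier's blood PCR-positive, and even his sperm can fluoresce, possibly with protein from those cells. Such males need PCR on sperm and blood-depleted fibroblasts.

All of that requires a transgenic companion in the womb, however, and yours had none. A positive blood PCR would reflect his own genome. Record him as a carrier and pair him as usual, expecting half his offspring to inherit the single insertion, whatever percentage of his sperm glow.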